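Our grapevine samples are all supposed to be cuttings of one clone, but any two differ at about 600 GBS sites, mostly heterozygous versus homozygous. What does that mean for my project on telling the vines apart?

Most of those 600 differences are probably genotyping noise, so you can't yet use them to tell the vines apart. Grapevine is highly heterozygous, and GBS often misses one allele at low depth, making a heterozygote look homozygous. Across 30,000 sites, for example, just 2% disagreement gives 600 differences. Real somatic mutations occur, but they are rare, and GBS covers too little of the genome to catch many.

I'd proceed in this order:

1. Check the depth at the mismatches. If the homozygous calls mostly have fewer than ten reads, undersampling is the main cause. Require 15 to 20 reads and heterozygote allele balance of 0.3 to 0.7, and remove unusually deep loci, which are often repeats. The differences should fall sharply as a proportion of sites compared. If many remain where only one or two vines are heterozygous, try a second caller, since some call false heterozygotes at invariant sites even with top quality scores.

2. Measure your error rate. Run six to eight vines twice, from separate extractions and libraries. If a vine differs from itself as much as from its neighbours, the GBS distances tell you nothing about identity. Any vine far more distant than the rest may be mislabelled.

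3. If you need to distinguish individual vines, pilot whole genome sequencing on a few at 30 to 50 times coverage. Use a somatic caller such as Mutect2, and relax the allele balance filter, because mutations often occupy only one cell layer and appear in well under half the reads. Favour new alleles absent from the other vines.

4. Confirm candidates by deep amplicon sequencing of fresh extractions, then build a small panel from those that hold up. Use the same tissue type throughout and test several shoots per vine, since a mutation may mark only one cane.

What is achievable depends on their history. Lineages propagated separately for decades can often be distinguished, whereas recent cuttings from one mother vine may have no usable differences. In that case, I'd refocus on verifying cultivar identity, which your GBS data can do well, or on comparing older clonal selections.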